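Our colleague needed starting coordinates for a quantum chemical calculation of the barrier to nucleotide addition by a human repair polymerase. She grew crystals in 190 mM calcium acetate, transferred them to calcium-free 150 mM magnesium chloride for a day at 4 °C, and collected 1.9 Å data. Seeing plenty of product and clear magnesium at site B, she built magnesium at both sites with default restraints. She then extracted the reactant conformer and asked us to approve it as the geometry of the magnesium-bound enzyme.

The calculation should wait until site A has been tested for calcium. After this kind of growth and soak, calcium may still account for around three-quarters of that site. Its ligands, including the attacking primer oxygen, would then sit largely in calcium-bound positions, and a barrier based on them could be misleading.

Neither of her observations settles the matter. The metal at B may be replaced along with the nucleotide while A lags behind. Product builds up all day, so it can be abundant even if few A sites contain magnesium at any instant. We recommend the following work.

1. She should list all cations from purification through freezing, then rebuild A with calcium at 0.7 and magnesium at 0.3 as alternatives.
2. She should refine those occupancies to a sum of no more than one, with B-factors resembling those of the coordinating atoms. Site B and the reactant/product fractions need independent parameters, and several starting ratios should reach the same answer.
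3. She should examine her original model for positive difference density or an unusually low metal B-factor. Refining calcium alone gives an occupancy p, from which a filled site's calcium share is roughly (18p − 10)/8. Thus 0.9 implies mostly calcium, while 0.56 requires none.
4. She should weaken the restraints, which may have forced magnesium's 2.1 Å bonds. Calcium and sodium both prefer 2.3-2.5 Å, and shared sites give intermediate lengths.
5. She should compute an anomalous difference map if possible. Calcium gives a much stronger signal than either light ion, but a blank site is meaningful only when sulfur or phosphorus peaks appear.

The suggested ratio has little evidence behind it, and her enzyme may have exchanged completely. If these checks show that, she can proceed. Otherwise, she should report approximate mixed occupancies and obtain her magnesium geometry from crystals grown without calcium or with directly verified exchange.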